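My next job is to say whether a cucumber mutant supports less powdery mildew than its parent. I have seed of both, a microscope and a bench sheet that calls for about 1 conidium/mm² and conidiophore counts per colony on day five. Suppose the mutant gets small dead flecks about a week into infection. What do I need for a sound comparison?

Those flecks would arrive after my count, which reminds me of Arabidopsis edr2-6. It also forms lesions late, and looks susceptible five days after sparse inoculation. Yet a week after heavy inoculation it has roughly a fifth of wild type's conidiophores per leaf area.

Why the disagreement? Probably the early assay ends before tissue death deprives the fungus of living cells, though slow defenses could also be cutting sporulation. I needn't choose, since raising the dose and waiting longer covers both.

The benefit isn't established in cucumber, so I'll run the bench sheet alongside, using one batch of plants and spores. For the heavy set I'll start with about 100 conidia/mm² on both genotypes, checked on agar-coated coverslips, and stain with trypan blue on day seven. Colonies will overlap, so I'll count mature conidiophores per mm² in five random 0.16 mm² fields on ten or more leaves each, dead and bare fields included.

If the mutant-to-parent ratio is clearly lower in that set, I'll report resistance that our bench sheet misses.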